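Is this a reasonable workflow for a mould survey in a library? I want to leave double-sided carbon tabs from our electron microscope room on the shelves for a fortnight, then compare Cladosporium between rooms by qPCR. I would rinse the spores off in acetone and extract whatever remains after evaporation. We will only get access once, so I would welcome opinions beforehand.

The carbon tabs stand out, because carbon tape can shed adhesive during extraction and give no signal. Acetone is no safe workaround, since soaking spores off PCR film can also lose everything, for reasons nobody has established.

Try Microseal 'B' and bead-beat the film itself with PowerSoil Pro. Limited data show that this can match film-free recovery for Aspergillus and Talaromyces, so check Cladosporium. Dry about 10,000 spores onto each of three pieces and compare them with spores alone. Whichever adhesive you choose, and however intact it stays, require recovery within about twofold, also at shelf-level loads, before your visit.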